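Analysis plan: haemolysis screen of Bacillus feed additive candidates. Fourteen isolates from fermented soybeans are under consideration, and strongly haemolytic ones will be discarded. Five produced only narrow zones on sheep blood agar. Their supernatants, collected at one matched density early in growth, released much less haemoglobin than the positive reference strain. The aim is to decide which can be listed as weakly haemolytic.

These five will remain unresolved until denser cultures are tested. In Brachyspira hyodysenteriae, a strain can look weak on agar and in early broth yet match a strong reference later. Whether these Bacillus isolates do so needs checking directly.

We will choose early and later harvests from pilot growth curves and assay independent cultures beside density-matched strong and weak controls, sampling further if activity is rising. Only isolates clearly below the strong reference at every harvest will be listed as weak. Any that catch up will be recorded as strong and density dependent.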